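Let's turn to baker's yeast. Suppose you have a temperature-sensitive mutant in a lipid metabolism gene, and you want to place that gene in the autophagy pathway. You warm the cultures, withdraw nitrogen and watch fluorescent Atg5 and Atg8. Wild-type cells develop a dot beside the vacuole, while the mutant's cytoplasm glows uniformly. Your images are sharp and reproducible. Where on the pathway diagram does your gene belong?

Most people put it upstream of the first marker to disappear, which assumes that no dot means no membrane binding. But a dot needs enough molecules in one place to outshine the background. Scatter them over tiny stalled membranes and they look soluble, even if more are bound than before. You could place your gene too early.

So grow both strains again with exactly the same warming and starvation. Break the cells in cold, detergent-free buffer, clear the debris and ultracentrifuge. Blot lysate, supernatant and pellet for Atg12–Atg5 and Atg18, checking separation with a soluble marker and an integral membrane marker. Divide each pellet signal by the membrane marker, then divide the mutant's ratio by the wild type's. Measure lipidated Atg8 separately on a urea gel.

Have the early proteins left the pellet despite steady totals? That supports defective recruitment or retention. Have they stayed while lipidation fell? Your gene probably acts after binding, at or before lipidation. If both persist, suspect an assembly defect that spares lipidation. Remember, though, that aggregates also sediment, so check by flotation.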